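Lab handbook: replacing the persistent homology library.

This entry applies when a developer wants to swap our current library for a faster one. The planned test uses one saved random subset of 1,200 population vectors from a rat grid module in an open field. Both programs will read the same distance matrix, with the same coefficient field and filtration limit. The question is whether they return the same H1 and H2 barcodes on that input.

1. Keep the saved subset. Random selection weakens recorded tori and strengthens non-oscillating Poisson ones relative to the most active vectors, which matters when judging a torus or ranking a model. Here both programs receive identical input, so one subset suffices.
2. Run each library and sort its bars by dimension, birth and death, because output order can differ.
3. Compare endpoints within a preset numerical tolerance, ignoring zero-length bars. Even a faint torus must yield matching barcodes.
4. Pass the test if they agree, and debug any mismatch before switching.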